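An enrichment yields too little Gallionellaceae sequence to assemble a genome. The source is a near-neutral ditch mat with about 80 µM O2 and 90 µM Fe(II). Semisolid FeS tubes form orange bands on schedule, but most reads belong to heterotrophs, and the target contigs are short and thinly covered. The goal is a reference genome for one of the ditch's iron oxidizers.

The usual first response is to sequence deeper, which mostly buys more heterotroph reads. The band has far less oxygen and iron than the ditch, and agarose may feed competitors. Removing the gel alone drops cells and oxides onto FeS, where almost no oxygen remains.

Regrow the sample in tubes with an FeS-free ledge. Cast a plain 0.5% agarose base, then let 0.5–0.8 mL of FeS agarose harden on one side at about 45°. Cover it with 4 mL of liquid reproducing the ditch's Na, K, Mg, Ca, pH and alkalinity. Leave air overhead, since a lower oxygen supply would probably starve the ledge. Check O2 and Fe(II) at the ledge in blanks over two weeks, and alter plug size or liquid depth if they miss field values.

Incubate 10^-4 to 10^-6 mat dilutions for 14 days in darkness at ditch temperature. Sequence the ledge deposit with the best Gallionellaceae qPCR ratio. Experience across sites is limited, so compare the genome's 16S with the mat's before calling it representative.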